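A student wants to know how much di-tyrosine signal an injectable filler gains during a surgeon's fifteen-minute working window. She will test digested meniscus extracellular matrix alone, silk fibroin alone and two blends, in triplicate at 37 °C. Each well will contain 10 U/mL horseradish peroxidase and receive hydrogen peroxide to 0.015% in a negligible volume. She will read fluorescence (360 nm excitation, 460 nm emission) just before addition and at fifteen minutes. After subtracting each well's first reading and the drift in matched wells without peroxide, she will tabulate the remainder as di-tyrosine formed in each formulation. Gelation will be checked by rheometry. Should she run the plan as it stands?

The subtraction measures di-tyrosine only if everything else that fluoresces behaves identically with and without peroxide.

The reagents themselves raise little concern. Peroxide at 0.015% is about 4.4 mM, a plausible concentration for peroxidase crosslinking, and its volume causes no dilution. Di-tyrosine is best excited near 315 nm and emits near 410 nm, so the chosen settings catch only its tails, but tyrosine-rich silk should still give a signal. The matched wells cover warming, photobleaching and spontaneous collagen assembly.

The starting fluorescence is harder to account for. Meniscus matrix is rich in long-lived collagen, whose crosslinks and glycation products can fluoresce strongly around these wavelengths. Once peroxide is added, the oxidising capacity need not go solely to tyrosine. Peroxide and activated peroxidase can also attack native fluorophores and diminish their emission. Collagen contains little tyrosine, and pepsin digestion, if used, removes much of that with the telopeptides. The matrix therefore offers a large background to lose and only a small signal to gain.

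Neither correction captures such a loss, since the first reading precedes it and wells without peroxide never experience it. The remainder would be new di-tyrosine minus destroyed background. It could be near zero or negative in matrix alone and understated in the blends, distorting the comparison according to matrix content. Rheometry would confirm gelation without separating these contributions. The size of the effect is uncertain, but it is plausible enough to undermine the intended table.

She should amend the plan before running it. The plate values should be reported as net fluorescence change, and parallel samples quenched at zero and fifteen minutes should be hydrolysed and assayed for di-tyrosine by HPLC against a standard. Only that measurement should be tabulated as di-tyrosine formed.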